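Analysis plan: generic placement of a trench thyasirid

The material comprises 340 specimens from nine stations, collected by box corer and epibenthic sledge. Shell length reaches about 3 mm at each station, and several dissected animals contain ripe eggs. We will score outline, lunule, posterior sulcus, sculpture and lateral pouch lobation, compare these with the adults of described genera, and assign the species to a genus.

All five characters can change with growth, and both gears can miss large individuals. Young members of a larger species may thus resemble a small-bodied genus, even when already carrying eggs. Agreement among stations sampled alike offers little protection.

Before scoring, our priority will be to borrow regional trawl lots that contained abundant sediment, including large thyasirids identified as other species. Prodissoconch dimensions and sculpture, or DNA, will determine whether they belong with ours. We will record lengths by gear, with penetration, area and sieved depth.

We will then order the specimens by length and plot proportions and character states along the series. If larger conspecifics emerge, placement will rest on them. If deep, voluminous samples also stop near 3 mm and shape has stabilised, we will score our largest shells as full-grown. Otherwise, the genus will be provisional, with observed maximum and ripe size reported separately and final form declared unknown.

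Few field observations document this problem, so we regard larger adults only as a possibility for the loans to test.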